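An assay of a polysaccharide-cutting copper enzyme is supposed to tell you how much cutting it can do. For some of these enzymes, phosphate buffer delays the copper's activation and brings on early inactivation, so the yield partly reflects your buffer.

A protein sulfur assay is supposed to count sulfide released by alkali. Include concentrated ascorbate as a helper in hot sodium hydroxide, and much of the signal vanishes, though nobody knows why. The shared pattern is a bulk additive changing the answer.

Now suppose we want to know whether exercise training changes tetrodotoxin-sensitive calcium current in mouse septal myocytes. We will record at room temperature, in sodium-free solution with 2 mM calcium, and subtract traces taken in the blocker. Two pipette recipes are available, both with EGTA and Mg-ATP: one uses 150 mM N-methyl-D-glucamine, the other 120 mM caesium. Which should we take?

Either recipe floods the cell with something we hope to ignore, and at those amounts small imperfections count. Which ion behaves like phosphate or ascorbate? You have to know that caesium can cross sodium channels. Its outward current shrinks the apparent calcium signal, so a change in caesium exit could pass for a training effect on calcium entry.

Take N-methyl-D-glucamine, which cannot cross. Caesium efflux survives tetrodotoxin subtraction and can obscure a small calcium current entirely. Titrate to pH 7.3 with HCl, correcting overshoot with Tris, never caesium, potassium or sodium hydroxide, and give trained and sedentary groups identical solutions.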